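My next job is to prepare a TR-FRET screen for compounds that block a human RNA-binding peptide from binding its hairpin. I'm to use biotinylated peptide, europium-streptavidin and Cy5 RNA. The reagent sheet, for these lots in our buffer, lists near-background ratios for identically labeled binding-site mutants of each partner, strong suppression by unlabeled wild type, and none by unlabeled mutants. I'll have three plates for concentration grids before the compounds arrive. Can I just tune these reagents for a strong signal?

I should go straight to cross-titrating peptide and RNA, keeping the biotin-streptavidin detection. What I need to know before optimizing is already on the sheet.

I would hesitate if brightness were the only evidence. With Tat peptide and TAR, streptavidin on either partner gives plenty of signal from RNA that has no binding bulge, and so does using the full-length RNA. Picking the brightest version there selects for nonspecific signal. But that is known for one pair in one buffer, and it doesn't rule out biotin everywhere. My pair loses its signal when either binding site is mutated, and only wild-type material competes. Those entries apply to my lots and my buffer. Whatever causes the Tat-TAR trouble, I have no reason to change tags.

First, I'll lay out the peptide-by-RNA grid, read 665/615 nm and compare it with no-peptide wells. I'll look for where the signal starts to level off. The concentrations have to come from this grid, since Tat-TAR values belong to another pair.

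Second, I'll hold the partners fixed and titrate europium-streptavidin separately. I won't assume that adding more always helps.

Third, I'll settle on one incubation schedule for compounds and detection reagent and use it across all plates.

Fourth, I'll run replicate vehicle wells and wells containing excess unlabeled wild-type peptide at the final conditions. Z′ is one minus three times the sum of their standard deviations divided by the gap between their means. I want competitor wells as the low control because they represent the displacement I'm screening for.

Finally, I'll reserve material to confirm hits by gel shift, and plan cell assays with target-independent and viability controls.

I'm keeping this design, and the first plate goes to the concentration grid.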